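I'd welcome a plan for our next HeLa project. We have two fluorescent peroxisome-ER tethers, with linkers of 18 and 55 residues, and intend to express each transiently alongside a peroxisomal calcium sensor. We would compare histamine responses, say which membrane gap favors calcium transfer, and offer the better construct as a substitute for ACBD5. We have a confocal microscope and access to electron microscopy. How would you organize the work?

Start by finding out where each tether goes, and then test whether it works when ACBD5 is depleted. Calcium peaks in normal cells cannot support either of your claims alone.

In HeLa cells, changing the linker can also change tether targeting and peroxisome position. The evidence is qualitative and comes from one linker pair that also differs in rigidity, so check your own pair without assuming that longer is better. A tether can also enhance the calcium rise in normal cells yet give no detectable rescue after ACBD5 depletion.

1. Co-transfect each variant with your sensor and image it against a peroxisome marker 24 hours later. Compare targeting and peroxisome position in cells of similar total tether brightness. If both match, localization is unlikely to confound the comparison.
2. If they differ, first try matching cells on peroxisomal tether signal and position. If the constructs barely overlap, redesign them before continuing.
3. Test both tethers and a non-bridging control under control siRNA and ACBD5 siRNA. Transfect siRNA 72 hours before imaging and the plasmids 24 hours before. This doubles the conditions and lowers the calcium baseline, but it separates rescue from enhancement.
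4. Record the baseline, add 100 µM histamine in calcium-free buffer for ER release, and then add 1 mM calcium for plasma membrane entry. Report all three measurements separately. Judge rescue on the first rise, because depletion can spare the second.
5. Repeat with a cytosolic sensor, since tethers can lower both compartments' baselines.
6. Test the tether-by-depletion interaction across independent transfections. A significant result in one condition and a non-significant result in another do not establish a difference.

Offer a construct as a substitute only to the extent that it restores the first rise in depleted cells. Credit spacing if electron microscopy shows different gaps while targeting, position and contact extent match. Otherwise, describe the difference as an effect of the constructs.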